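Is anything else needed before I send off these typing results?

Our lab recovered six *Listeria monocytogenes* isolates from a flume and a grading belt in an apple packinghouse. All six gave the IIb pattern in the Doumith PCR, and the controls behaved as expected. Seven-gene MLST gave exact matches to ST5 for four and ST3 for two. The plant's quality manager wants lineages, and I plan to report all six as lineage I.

Best answer: Check the sequence types against their known lineages, because that settles your question. ST3 and ST5 are long-established lineage I types, belonging to clonal complexes CC3 and CC5. You can report all six as planned.

The reason to look is that a IIb pattern alone cannot exclude lineage III. Some strains of that lineage carry ORF2819, the marker behind the call, and the lineage can be common in fruit packinghouses. This becomes a practical concern when an isolate has a novel sequence type, especially one differing from every known profile at two or more loci. Such an isolate would remain unconfirmed until it had been placed on a tree with references from all four lineages. Yours match known types at all seven loci, so their ancestry is already established.

To finish the job, do the following.

1. Copy each isolate's allele profile, sequence type and clonal complex into the lab record, along with the lineage listed in the MLST database and the date you consulted it.
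2. Confirm that the serogroup agrees. IIb is the expected pattern for both ST3 and ST5, so you have no conflict to resolve.
3. Enter the PCR result and the lineage in separate fields. Call the result "PCR serogroup IIb," since you have not determined a serotype with antisera.
4. Report four isolates as "lineage I, CC5, ST5, PCR serogroup IIb" and two as "lineage I, CC3, ST3, PCR serogroup IIb," each with its sampling location.

You do not need a new tree, a genome sequence or another PCR to answer the manager's question, and there is no reason to mark the lineages as provisional. Coming from a packinghouse does not cast doubt on a sequence type whose lineage is known. The ordinary reading of IIb is correct here, and the report can go out.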